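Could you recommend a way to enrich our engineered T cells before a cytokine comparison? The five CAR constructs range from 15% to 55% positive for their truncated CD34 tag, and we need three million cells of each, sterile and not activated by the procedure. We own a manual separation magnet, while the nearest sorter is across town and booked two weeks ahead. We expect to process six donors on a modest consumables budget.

I'd use anti-CD34 magnetic positive selection on the magnet you own. It is sterile in the hood, takes about an hour, and binds the tag without engaging the CAR or CD3. Match the kit to your magnet: Miltenyi CD34 MicroBeads with MS or LS columns for a MACS separator, or an EasySep kit for a tube magnet. Confirm that the antibody recognizes your tag, particularly if it is only the minimal QBEnd10 epitope.

Check each CAR itself around day 5 in your first donor, since a construct can express the tag well but little CAR. Use a surface stain or, failing that, a reducing CD3 zeta western blot, looking for a band above the endogenous 16 kDa one and absent from untransduced cells. Enrichment won't rescue a missing CAR, so sequence that construct and test it without the tag.

Select around day 7, after removing any magnetic activation beads. Plan on recovering half the positive cells, which means starting with at least 40 million for the 15% construct and 11 million for the 55% one. With Miltenyi beads, suspend up to 100 million cells in 300 µL of cold PBS with 0.5% BSA and 2 mM EDTA, add 100 µL each of Fc block and beads, and incubate for 30 minutes at 4°C. Wash, filter and load, adding a second column if purity is below about 85 to 90%.

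You have 30 separations ahead, so use spare cells to test whether a half or quarter of that reaction works. Selecting fewer cells earlier and expanding for several days also saves reagent.

Process all five constructs identically and rest them for 48 hours, washing out IL-2 before the assay. Recheck purity then, ideally with a CAR stain or a noncompeting CD34 clone, since beads can mask the epitope. Record brightness too, because selection favors high expressers, and include wells without targets to confirm a quiet baseline. Even out remaining purity differences with untransduced cells from the same donor.

If yield or cost becomes limiting, dilute every construct to that donor's lowest percentage with untransduced cells. Provided CAR expression per tagged cell is similar, that gives a fair cytokine comparison for free, although with a smaller signal. I'd only book the sorter if you need purity above 95% or matched expression levels.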